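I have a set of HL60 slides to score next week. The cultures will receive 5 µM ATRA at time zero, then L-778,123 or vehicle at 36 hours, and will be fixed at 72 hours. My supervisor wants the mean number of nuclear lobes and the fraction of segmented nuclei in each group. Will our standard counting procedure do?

Lobulation becomes a misleading guide to differentiation when L-778,123 is present during the first 24 hours of ATRA. It disrupts early remodeling, leaving nuclei round even though granulocytic genes switch on.

These cultures get the drug at 36 hours. Addition after Day 1 has no significant effect on lobulation, so this job calls for no extra RNA work or washout. I will code the slides, count lobes in intact cells using our usual criteria, and report the mean and segmented fraction against vehicle.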